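Dear colleague,

A hurried reader, seeing Siglec-1 staining rise after cells lose their surface sialic acids, would say that they had made more of this immune receptor. In fact, it had been clinging to those sugars, which kept that particular antibody off. Another antibody shows little change.

The opposite mistake happens with blots of oxidised cells. A band fades, and we assume that the protein has all joined larger complexes. Much of it can still be in place, probably modified so that the antibody passes it by. Each time, a change in visibility is taken for a change in quantity.

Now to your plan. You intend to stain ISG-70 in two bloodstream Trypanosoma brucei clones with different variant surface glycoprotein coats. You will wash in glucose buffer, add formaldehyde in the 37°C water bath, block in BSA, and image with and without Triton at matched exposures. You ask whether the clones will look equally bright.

You too are reading quantity from binding, with something lying over the target, and whatever is covered will drop out of the count. Your coat corresponds to the sugars or the modification. I expect both clones to be blank, which would conceal any real difference between them.

Formaldehyde at 37°C wipes out ISG-70 staining, probably by stitching the coat shut. Sugars can be removed and oxidation reversed, but your Triton step won't recover this signal, so you have to act earlier. Put the buffer and fixative on ice beforehand. Dilute each culture with five volumes of the cold glucose buffer, spin at 4°C and wash once more. Then mix the cold suspension with an equal volume of 6% paraformaldehyde and leave it at 0°C for ten minutes.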